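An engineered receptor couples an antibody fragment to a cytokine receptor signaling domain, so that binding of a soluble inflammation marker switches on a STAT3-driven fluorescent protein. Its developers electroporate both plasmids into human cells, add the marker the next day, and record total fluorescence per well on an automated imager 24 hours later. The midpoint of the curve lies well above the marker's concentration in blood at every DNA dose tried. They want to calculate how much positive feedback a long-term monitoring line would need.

Suppose cell i receives r_i receptor plasmids and p_i reporter plasmids. At ligand concentration c, the imager records S(c) = Σ g(c, r_i, p_i), where g is one cell's output.

Signaling saturates, and receptor abundance can change both background and inducibility, so g is nonlinear. The summed curve therefore depends on the whole distribution of copy numbers. Changing the DNA dose moves that distribution but leaves it broad. The fitted midpoint thus reflects delivery as well as design, and can be over a hundredfold higher than in stable cells.

It follows that delivery should change before feedback is added. Integrate at least the receptor with a selectable transposon, select for about ten days, and supply the reporter. Image a full dilution series beside electroporated and receptor-free controls under identical conditions. Fit S = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where h is the Hill slope, and repeat independently.

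This mechanism is plausible but unproven, and it supplies no correction factor. Add feedback only if stable cells lack graded responses at blood concentrations above the vehicle mean plus three standard deviations.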